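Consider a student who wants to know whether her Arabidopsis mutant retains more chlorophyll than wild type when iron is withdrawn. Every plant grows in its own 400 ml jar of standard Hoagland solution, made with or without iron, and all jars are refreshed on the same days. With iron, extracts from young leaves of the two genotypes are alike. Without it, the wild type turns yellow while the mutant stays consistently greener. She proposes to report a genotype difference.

Is she entitled to that conclusion? Remember when greenness can mislead us. An iron-starved root takes in manganese and zinc through its induced uptake machinery, and these metals probably add to the chlorosis. When one group has more plants sharing its solution, or receives less of both metals, it can stay greener for reasons unrelated to genotype.

Now look at her jars. Each holds one plant in 400 ml, with the standard amounts of both metals. Concentration times volume divided by plant number is identical for mutant and wild type. Unequal supply cannot explain the difference, and she has no reason to redesign anything.

So she proceeds in the ordinary way. She expresses chlorophyll per unit leaf area, treats each jar as a replicate, and tests the interaction between genotype and iron treatment. If that supports what she sees, she reports that the mutant is less chlorotic under these conditions. Why it is less chlorotic is her next question, since a pigment assay does not measure how much iron a leaf contains.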